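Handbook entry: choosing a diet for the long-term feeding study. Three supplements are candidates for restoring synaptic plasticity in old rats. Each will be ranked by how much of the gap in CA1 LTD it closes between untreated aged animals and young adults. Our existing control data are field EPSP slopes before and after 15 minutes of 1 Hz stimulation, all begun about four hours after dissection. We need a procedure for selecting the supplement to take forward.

Ranking against these time-matched controls seems natural, but their gap may close unaided. LTD emerges over hours after slicing, more slowly in aged tissue, so a supplement could win merely by hastening it.

1. Pilot LTD against time since dissection in each group, because the timing varies with age and may vary between laboratories.
2. Start trains at five to seven hours, balanced across groups, provided every curve has flattened. This compares capacity.
3. Rank supplements only if a gap remains. Report earlier results separately, since either window might better reflect the living brain.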